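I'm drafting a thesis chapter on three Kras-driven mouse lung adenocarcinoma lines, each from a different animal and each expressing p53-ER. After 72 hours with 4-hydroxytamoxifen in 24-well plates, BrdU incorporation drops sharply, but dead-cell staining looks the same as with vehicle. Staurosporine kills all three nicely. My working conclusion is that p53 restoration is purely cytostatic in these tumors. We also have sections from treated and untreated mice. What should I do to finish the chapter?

Scoring death in monolayers is the usual approach, but it can miss p53-driven killing entirely. Lines like yours can simply arrest on plastic while both arresting and dying in Matrigel, as tumors can in mice. Your staurosporine result shows that you can detect death, without showing that p53 can cause it under those conditions.

Build the chapter around a 3D experiment, with fresh monolayers run at the same time.

1. Mix each line into chilled Matrigel and medium at 3:2. Try 5,000 cells per well of a chambered coverslip, adjusting until control colonies stay apart. Let the gel firm at 37°C and top it with medium.
2. Two days later, start 100 nM 4-hydroxytamoxifen or vehicle, replacing it every day. Dose cells without the fusion in both formats to rule out drug toxicity.
3. After 72 hours of treatment, add calcein AM and ethidium homodimer directly to the gels, as recovering cells first may lose the dead ones. Image several planes and calculate dead / (live + dead).
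4. Fix duplicate gels with 2% paraformaldehyde followed by 1% glutaraldehyde, one hour apiece. The latter holds the gel together but fluoresces, so quench it and inspect the background. Permeabilize, block, and incubate overnight with cleaved caspase-3 antibody, trying 1:200 first.
5. Pulse another set with BrdU. For flow cytometry, dissolve the matrix in cell recovery solution at 4°C for 45 minutes, then trypsinize.
6. Judge each treatment against vehicle in the same format. Conclude apoptosis only if dead fraction and caspase staining rise together, and make sure death isn't just in the middles of big colonies, where it happens anyway. Arrest may well occur too.

If only the gels show killing, publish both outcomes, clearly labeled. This format effect is supported by one mouse model and isn't seen consistently across labs, so check it by staining your sections for TUNEL and Ki67. Note tumor grade, since responses may be mainly in high-grade lesions, and expect only qualitative agreement.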